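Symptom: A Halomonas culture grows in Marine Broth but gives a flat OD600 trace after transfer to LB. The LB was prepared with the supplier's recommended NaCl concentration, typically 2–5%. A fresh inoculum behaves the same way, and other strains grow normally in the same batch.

Action: Raise total NaCl to 80 g per litre, including whatever the LB powder contributes, and change nothing else. Salt needs shift with the base medium, so following the supplier's figure does not rule out too little salt. This usually restores growth without supplements. If it does not, try 20 g per litre. Wait two weeks from frozen stock before scoring failure, and verify success with a second passage. Return strains that fail at all three levels to Marine Broth. Blame a missing nutrient only when supplying it brings growth back.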